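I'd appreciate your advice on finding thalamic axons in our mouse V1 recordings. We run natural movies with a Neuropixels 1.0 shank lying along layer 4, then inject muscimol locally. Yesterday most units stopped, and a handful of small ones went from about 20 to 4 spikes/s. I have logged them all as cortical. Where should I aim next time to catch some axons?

Compare those small units with their silent neighbors before moving the probe. Cortical muscimol can reduce thalamic axon firing by around 80%, so you may already have axons. Average their raw waveforms across channels and look for a second peak outlasting 1 ms on more than 10 channels. Stable units with that peak and persistent spiking are putative axons. Next session, follow muscimol with geniculate tetrodotoxin (100 nL, 100 µM), which should extinguish such units. Do check this, because the pattern has not been consistent across labs.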